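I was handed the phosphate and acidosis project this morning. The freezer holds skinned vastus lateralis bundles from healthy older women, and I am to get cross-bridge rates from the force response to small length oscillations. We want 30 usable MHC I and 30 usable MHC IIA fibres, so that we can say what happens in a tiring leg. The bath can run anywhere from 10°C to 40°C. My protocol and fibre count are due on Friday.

A rushed plan would write off most fast fibres at 37°C, or retreat to 25°C, where their metabolite response can reverse. But their fragility seems to depend on handling. I will fix both ends with glutaraldehyde, activate first at 15°C, and oscillate by only 0.05% of length. Either type should then last three minutes at 37°C, with around 5% excluded.

That means testing 30/0.95, or 32 per type, and 35 allowing 12%. Support is limited, so I will log tension losses above 10% and check my fixation before considering cooling.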